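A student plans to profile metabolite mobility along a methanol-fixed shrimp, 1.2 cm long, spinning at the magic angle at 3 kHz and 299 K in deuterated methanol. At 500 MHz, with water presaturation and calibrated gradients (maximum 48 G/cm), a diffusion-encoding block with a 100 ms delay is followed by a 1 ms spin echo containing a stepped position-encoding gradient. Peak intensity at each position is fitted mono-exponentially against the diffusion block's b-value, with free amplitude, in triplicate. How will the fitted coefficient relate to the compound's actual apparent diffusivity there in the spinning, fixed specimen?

Let's follow the magnetisation of one metabolite. We excite it, label its position with a gradient, wait 100 ms and undo the label. With a diffusivity of roughly 10⁻⁹ m²/s, the molecule moves about 14 µm along the axis, so it samples its local surroundings and stays well inside a millimetre-scale position bin. Some signal is lost to relaxation or saturation, but with fixed timings that fraction is the same at every b-value and goes into the free amplitude.

Next we pass it through the imaging echo, whose gradient also causes diffusion loss. Could that inflate the coefficient? For roughly 1 mm resolution, we need a wavenumber of about 3,000 radians per metre, which over 1 ms gives a b-value of order 10⁴ s/m². The loss is then about one part in 100,000. Even at much finer resolution it would remain small, and it repeats identically at each diffusion step. Because the diffusion block has refocused its phase winding before position encoding starts, there is no appreciable cross term either. We get a slightly changed intercept and the same slope.

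We should also ask whether spinning can masquerade as diffusion. With the usual gradient along the rotor axis, rotation leaves the encoded coordinate unchanged. The 100 ms and 1 ms intervals are also whole numbers of rotor periods, 300 and 3, and a snugly held, fixed specimen leaves little scope for bulk flow. Methanol fixation and centrifugation may well have altered the tissue, but that altered state is the one we are asked about.

So we expect the fitted coefficient to match the compound's local apparent diffusivity along the rotor axis, within fitting and gradient calibration error, with no correction needed for the imaging gradient. Where a position contains several compartments, it will be a signal-weighted effective value for the 100 ms diffusion time.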